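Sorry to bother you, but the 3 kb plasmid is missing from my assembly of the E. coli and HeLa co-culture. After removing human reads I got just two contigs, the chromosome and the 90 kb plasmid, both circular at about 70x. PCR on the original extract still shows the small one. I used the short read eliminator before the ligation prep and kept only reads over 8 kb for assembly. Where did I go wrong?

Your 8 kb cutoff removed the reads from the 3 kb plasmid, and there were probably few to begin with. The eliminator depletes small DNA, and intact circles have no ends for adapter ligation. The positive PCR fits with that.

First, map the completely unfiltered reads to the plasmid sequence, or your PCR amplicon, and look for hits around 3 kb long. A few dozen should give a decent consensus. Assemble those separately, checking that the result isn't a doubled 6 kb circle.

If there are too few, run a rapid barcoding library from the original extract without size selection, since the transposase opens circles. If you still have the strain, sending a miniprep for whole-plasmid sequencing is easier still. Your two existing contigs don't need redoing.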